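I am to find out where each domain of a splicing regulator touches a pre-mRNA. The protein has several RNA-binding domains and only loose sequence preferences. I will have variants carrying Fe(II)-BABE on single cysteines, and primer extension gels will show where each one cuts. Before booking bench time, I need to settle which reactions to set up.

My instinct is to keep everything purified, but then I would never learn whether a clearer map was available. This chemistry works in dilute nuclear extract, where PTB cuts FAS pre-mRNA specifically. Those cuts are said to stand out better, though the evidence is slight and no benefit is established for my protein.

So I need two arms, both with 0.1 µM RNA and 0.9 µM conjugate. One gets buffer alone. The other also gets 9% HeLa nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Their backgrounds may differ, so each needs its own mock-conjugated, cysteine-free control.

I'll bind at 30°C for 30–45 minutes, chill, and cleave on ice for 10 minutes with 5 mM fresh ascorbic acid and 0.025% peroxide. After normalizing to invariant bands, I'll divide by the matching control and repeat anything weak. I also need to show that the variants are active and that binding mutants reduce the cuts, especially if the arms disagree.

If extract repeatedly sharpens the contrast, I'll map in it. If it doesn't, I'll stay with purified components.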